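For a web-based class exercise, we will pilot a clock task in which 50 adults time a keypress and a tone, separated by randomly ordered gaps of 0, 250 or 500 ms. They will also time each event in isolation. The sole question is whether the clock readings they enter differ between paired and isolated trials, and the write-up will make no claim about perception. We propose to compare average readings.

We will express each reading as an error from the true time of the requested event. For every participant, event and gap, we will subtract the mean isolated error from the mean paired error. We will report the six group differences with confidence intervals and test them against zero, using one-sample t tests with Holm correction.

Such averages become ambiguous when they are offered as evidence that events were perceived as closer together. Occasionally entering the time of the other event pulls a mean inward by about the error rate multiplied by the gap, just as perceptual binding might. A perceptual claim would therefore call for inspection of untrimmed trials and model fits for each person.

Our question concerns only the entered readings. A difference produced by answering about the other event is still a difference in those readings, so the answer holds whatever its source. There is no need to classify or exclude participants by model fit. We will compare means as proposed and describe any effect as a shift in reported time.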